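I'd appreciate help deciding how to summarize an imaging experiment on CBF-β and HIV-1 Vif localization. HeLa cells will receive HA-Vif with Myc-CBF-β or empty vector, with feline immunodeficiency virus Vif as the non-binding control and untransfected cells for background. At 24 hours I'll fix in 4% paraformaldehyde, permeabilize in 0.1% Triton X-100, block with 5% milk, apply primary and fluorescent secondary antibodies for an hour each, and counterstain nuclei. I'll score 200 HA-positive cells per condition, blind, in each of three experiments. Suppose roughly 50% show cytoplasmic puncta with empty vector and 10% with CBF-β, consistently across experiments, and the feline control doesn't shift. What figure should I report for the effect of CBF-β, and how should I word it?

A cell scores as punctate when local concentrations of accessible HA epitope stand out against its diffuse signal. Antibody aggregates or autofluorescent granules could look similar, but these would also appear in untransfected cells and would not track CBF-β. If CBF-β had no effect, the two HIV-1 Vif conditions should give similar frequencies, as the feline pair does.

Fixation and permeabilization can move proteins or extract a soluble pool, so processing could create or erase some puncta. To explain a fall from 50% to 10%, however, it would have to act very differently with CBF-β present, in every experiment, while sparing feline Vif. That is unlikely with identical processing, and such selectivity would itself imply that CBF-β had changed the state of HIV-1 Vif.

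CBF-β can also stabilize Vif, and brighter diffuse staining could conceal faint puncta. It would have to hide every punctum in four fifths of the otherwise punctate cells to account for the result, which is unlikely for distinct foci in unsaturated images. Comparing cells of similar total HA intensity in the existing images would check this. The score describes a staining pattern, so the wording should not identify the puncta as aggregates or claim that existing ones were dissolved.

The figure to report is a decrease of about 40 percentage points, from 50% to 10%, equivalent to an 80% relative reduction or a fivefold lower frequency. The three paired experimental percentages should be shown with their mean and spread. Suitable wording is: “CBF-β coexpression reduced the proportion of HA-positive HeLa cells with cytoplasmic HIV-1 Vif puncta from approximately 50% to 10% at 24 hours, whereas FIV Vif localization was unchanged (three independent experiments, 200 cells per condition per experiment, scored blind).”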